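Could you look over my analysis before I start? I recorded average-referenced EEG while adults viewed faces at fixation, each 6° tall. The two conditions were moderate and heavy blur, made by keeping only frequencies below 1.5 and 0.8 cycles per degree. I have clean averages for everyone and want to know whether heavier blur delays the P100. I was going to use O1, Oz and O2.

Go ahead. Those sites become risky with small, central high-pass faces, which can turn all three negative, unnoticed in a collapsed average, though labs disagree. That design calls for PO7 and PO8 throughout, polarity checks, and a window covering every peak, past 140 ms if necessary, with no order of size or timing assumed.

Both your filters remove the fine detail thought to cause that negativity. Confirm a positive peak at each blur level, take each person's highest local maximum between 60 and 140 ms at your three sites, and compare the latencies.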